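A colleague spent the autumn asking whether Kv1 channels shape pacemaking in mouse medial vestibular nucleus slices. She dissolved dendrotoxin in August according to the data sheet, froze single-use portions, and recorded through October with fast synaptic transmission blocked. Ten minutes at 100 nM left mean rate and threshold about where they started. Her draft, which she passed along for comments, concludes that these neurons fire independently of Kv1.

The draft needs evidence that any channels were blocked. Her stock was about two months old, and frozen dendrotoxin can lose activity over weeks despite correct handling. Single-use portions do not exclude this. Four weeks is only a precautionary cutoff, with no decay curve behind it, so a direct check should decide the matter.

She should perfuse a leftover portion through her rig onto large deep cerebellar nuclear neurons, where working toxin lowers threshold by roughly 1.5 to 4 mV. If they respond, her October data gain support. If they do not, those data remain inconclusive, and she needs to repeat them with newly dissolved toxin that passes this test.

In both cell types, she should compare spikes only after steady current has returned the interspike voltage to its control level. Otherwise, sodium channel inactivation can mask the shift. Threshold should come from averages of 50 or more peak-aligned spikes, read at 10 V/s. Even with active toxin, her claim should cover only somatic firing and requires confidence intervals that rule out meaningful effects.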